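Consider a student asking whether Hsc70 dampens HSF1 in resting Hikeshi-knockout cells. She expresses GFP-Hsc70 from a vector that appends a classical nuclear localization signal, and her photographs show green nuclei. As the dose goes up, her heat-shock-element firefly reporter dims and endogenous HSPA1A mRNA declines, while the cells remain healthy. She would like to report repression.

When would we hesitate? Trouble comes when Hsc70 has no carrier to take it into the nucleus. Making more then mostly stocks the cytoplasm, where it may protect luciferase and push the light upward without reaching HSF1. But look at her vector. Its tag uses importin-α/β, so Hikeshi is unnecessary, and her photographs confirm delivery. The chaperone is with its target, and the transcript agrees with the reporter. She should plot both measurements against dose, relative to empty vector, and report repression just as she intended.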